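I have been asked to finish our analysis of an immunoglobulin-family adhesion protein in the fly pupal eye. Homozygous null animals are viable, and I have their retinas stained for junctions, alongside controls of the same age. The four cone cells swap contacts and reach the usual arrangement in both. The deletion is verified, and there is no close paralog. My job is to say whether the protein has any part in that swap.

I can't call it dispensable yet. Junctions compete, so removing adhesion everywhere may preserve a balance that removing it from particular cells would upset. I'll make small, marked FLP/FRT clones with the same allele and genotype each cone cell and both surrounding primary pigment cells. I'll classify ommatidia by whether the mutant cells lose contact, gain contact or surround the quartet, and whether one or both of each pair are mutant. Once controls finish intercalating, I'll compare each class's defective fraction with wild-type and uniformly mutant ommatidia. Pooling could bury a sensitive position.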